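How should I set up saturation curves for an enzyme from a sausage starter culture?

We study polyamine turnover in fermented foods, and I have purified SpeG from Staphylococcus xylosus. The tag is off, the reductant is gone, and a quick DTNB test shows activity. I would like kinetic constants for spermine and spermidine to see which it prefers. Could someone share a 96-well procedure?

Best answer: What matters most is that the enzyme stays with its polyamine from the first dilution and that acetyl-CoA goes in last. SpeG has an allosteric polyamine site between its subunits, and filling it seems to prime the protein. Starting reactions with enzyme from plain buffer can understate catalytic efficiency about a thousandfold and make a hyperbolic spermine curve sigmoidal.

1. Make 70 mM Bicine pH 8.0 with 40 mM NaCl and 0.01% Triton X-100. Omit albumin, since it can be acetylated.
2. Bring SpeG to 100 µg/mL in this buffer plus 4 mM test polyamine, and freeze aliquots at −80°C.
3. Prepare a 40× stock in buffer with 0.4 mM polyamine. Try 40 nM monomer for spermine or 100 nM for spermidine.
4. Dilute it twentyfold into buffer holding double each final polyamine concentration, going up to 1.5 mM final. Include the 10 µM final carryover in your calculations.
5. Let 50 µL portions stand in the wells. The required wait is unknown, so increase it until rates no longer change.
6. Add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Allow up to five minutes at 22°C, cutting time or enzyme to approach 10% consumption, especially at low polyamine.
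7. Quench with 100 µL of 6 M guanidine-HCl, then add 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Read at 412 nm against matched enzyme-free blanks and thiol standards.
8. Fit rate against polyamine concentration S using v = Vmax·Sⁿ/(Kⁿ + Sⁿ), with n free and then fixed at 1. Recheck handling if the half-saturation value K is millimolar or spermine looks sigmoidal. Spermidine may remain cooperative.

The mechanism is unproven and your homolog may respond differently, so run unprimed enzyme alongside with everything else matched. State the order of addition when you publish.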